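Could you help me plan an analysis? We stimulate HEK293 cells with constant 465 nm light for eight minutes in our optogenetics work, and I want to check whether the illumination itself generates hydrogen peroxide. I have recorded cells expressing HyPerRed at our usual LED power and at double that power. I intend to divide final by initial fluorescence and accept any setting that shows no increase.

These recordings arise from two competing processes: peroxide brightens HyPerRed while blue light progressively bleaches it. Fluorescence can therefore hover for about two minutes and then drop, faster at double power, despite growing peroxide levels. That pattern comes from sparse yeast evidence, so inspect your full traces.

Repeat both exposures exactly with the peroxide-blind C199S variant. Normalize all cells to their pre-stimulus fluorescence, then divide sensor values by the C199S mean at the matching power and time. A result above 1 indicates peroxide, even in cells that dimmed.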